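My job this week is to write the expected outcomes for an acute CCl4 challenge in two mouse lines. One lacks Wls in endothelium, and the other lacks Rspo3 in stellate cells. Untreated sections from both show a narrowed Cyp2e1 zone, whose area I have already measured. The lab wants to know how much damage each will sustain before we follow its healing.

I cannot convert those areas into damage. The Wls mice may show no detectable injury despite their remaining Cyp2e1, whereas the Rspo3 mice should still develop necrosis, with less in the midzone. I will measure day 2 ALT/AST and necrosis in each line against identically dosed controls, adding an earlier bleed because the Wls evidence is thin. An uninjured liver cannot tell me about healing. For that, I will give CCl4 first, trigger deletion afterwards with an inducible driver, and verify that initial injury matches the controls.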